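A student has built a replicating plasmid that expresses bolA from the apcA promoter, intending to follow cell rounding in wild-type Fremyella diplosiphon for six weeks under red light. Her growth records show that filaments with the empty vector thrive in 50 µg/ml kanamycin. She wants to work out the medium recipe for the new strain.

The natural choice is 50 µg/ml again, but consider what produces a growth reading. Each plasmid carries both resistance and bolA. More kanamycin probably favors more copies, and therefore lethal amounts of BolA, although this link is unmeasured. Protein tolerance then sets the ceiling, at roughly a tenth of the control dose. Because lysis can lag, first-passage growth may exaggerate that ceiling about fourfold.

It follows that she should start at 3.5 µg/ml, keep a backup at 2, and accept either only after several subcultures whose pelleted samples leave no blue or pink pigment in the liquid.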